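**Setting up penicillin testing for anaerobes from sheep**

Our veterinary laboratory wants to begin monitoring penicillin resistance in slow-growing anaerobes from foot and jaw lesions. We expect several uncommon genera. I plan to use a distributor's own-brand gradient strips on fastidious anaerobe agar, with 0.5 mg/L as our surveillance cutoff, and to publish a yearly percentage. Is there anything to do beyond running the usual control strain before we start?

Yes, check that the strips detect resistance in your own isolates. With Liofilchem MTS/bioMérieux strips on supplemented Brucella blood agar at a 0.5 mg/L breakpoint, strips miss about half of the penicillin resistance that agar dilution finds across mixed rare, fastidious anaerobes and *Capnocytophaga*. Your brand, medium and organisms differ, so that is a reason to check and does not predict your error. A passing control strain cannot settle it, because the gap varies by genus.

1. Assemble a panel representing your genera, and include plenty of known resistant isolates. This matters most, since a susceptible panel can agree beautifully without ever testing whether resistance is detected.
2. Make one suspension per isolate and use it for both methods. Run the strips on the medium you intend to use.
3. For agar dilution, prepare doubling penicillin concentrations spanning your cutoff in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Spot about 100,000 colony-forming units, and include reference strains and drug-free plates.
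4. Incubate anaerobically at 35 °C for 48 hours, extending to 96 if the drug-free controls grow poorly. Read both methods at the same time and apply the same cutoff.
5. Calculate agreement. You need at least 90% in category and at least 90% within one doubling dilution.
6. Divide the number of isolates that are resistant by agar but susceptible by strip by the number resistant by agar. This must be no more than 3%. Dividing by the whole panel would make the misses look deceptively rare.

If you need interim information without agar dilution, try a nitrocefin beta-lactamase test first, although a negative result cannot exclude resistance.

Adopt strips alone only once they meet all three criteria. Until then, retest the strip-susceptible isolates by agar dilution and base your yearly percentage on those results.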